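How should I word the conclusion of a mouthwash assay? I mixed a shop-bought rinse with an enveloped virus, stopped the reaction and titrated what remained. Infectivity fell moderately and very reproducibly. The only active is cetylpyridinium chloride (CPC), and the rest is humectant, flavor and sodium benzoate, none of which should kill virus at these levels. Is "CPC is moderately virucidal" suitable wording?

Write that the formulation was moderately virucidal and that this probably underestimates CPC. You have considered whether the other ingredients add killing, but they can also remove it. Benzoate can weaken CPC substantially, and it would do so in every replicate. Before making a claim about the compound, run it alone, with benzoate, and as the rinse, keeping concentration, pH, soil and exposure identical. Compare log reductions under conditions that leave measurable virus. Evidence for this interaction covers little beyond one strain, so that comparison is also your check that it applies.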